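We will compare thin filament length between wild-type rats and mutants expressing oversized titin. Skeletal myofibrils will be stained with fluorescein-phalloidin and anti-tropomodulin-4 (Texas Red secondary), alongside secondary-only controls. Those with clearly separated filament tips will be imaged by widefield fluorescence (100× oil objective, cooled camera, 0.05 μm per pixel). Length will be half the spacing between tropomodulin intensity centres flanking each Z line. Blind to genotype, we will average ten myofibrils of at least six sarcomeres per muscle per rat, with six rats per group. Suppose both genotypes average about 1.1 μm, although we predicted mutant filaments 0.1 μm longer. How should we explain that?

The first thing to ask is whether the microscope could have hidden the difference. Its resolution with Texas Red is roughly 0.25–0.3 μm, but that limits how well you can separate neighbouring bands, and the centre of an isolated band can be located much more precisely. Your bands lie about 2.2 μm apart across the Z line, and the predicted change would make that 2.4 μm, a difference of four pixels. Tips facing each other across the H zone could blur together, but you exclude those. Localisation errors of roughly a few tens of nanometres, reduced further by averaging, would not conceal a 200 nm change.

The staining could also act on the filaments. Phalloidin stabilises actin and can label skeletal thin filaments unevenly, partly because of nebulin, which would matter if you measured the edge of its signal. You measure tropomodulin instead, and washed myofibrils have almost no free actin with which to elongate. The antibodies add a small label displacement, similar in both genotypes, and the secondary-only controls check for stray secondary binding.

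Finally, choosing separated tips favours stretched myofibrils, and the more compliant mutant titin may give different sarcomere lengths after preparation. However, passive stretch extends titin and slides the filaments past each other. It changes thin filament length by well under 1%, whereas masking your prediction would take a genotype-specific bias of about 9%.

I would therefore take the result at face value: oversized titin does not appreciably lengthen thin filaments in these muscles. The likeliest explanation is that length is set by nebulin and by pointed-end regulation through tropomodulin and leiomodin, largely independently of the length of titin's spring. Report the difference for each muscle with its confidence interval across rats. If that excludes 0.1 μm, you can reject your prediction.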